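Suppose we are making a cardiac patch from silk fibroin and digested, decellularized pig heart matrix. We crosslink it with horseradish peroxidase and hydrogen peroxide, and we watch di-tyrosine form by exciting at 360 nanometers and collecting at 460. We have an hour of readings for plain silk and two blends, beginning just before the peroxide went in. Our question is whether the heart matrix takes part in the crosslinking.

A quick answer could give the matrix too little credit. Matrix has its own fluorescence, and enzyme plus peroxide can erode it for around ten minutes, more severely as you raise the peroxide. Bright silk could conceal that decline. Your initial reading comes too early to capture it, and a well without peroxide never undergoes it.

So give matrix its own wells, at each blend's concentration, with the same doses of both reagents. Read at least every five minutes and find when the average is lowest. Subtract each well's value at that moment from its later readings, and write down how far it fell.

For silk and blends, simply subtract the starting value. Now add the silk and matrix curves, and draw that prediction beside the real blend. Is the blend higher? Silk might protect the background, or it might bond with the matrix. Fluorescence cannot tell you which.

Finally, add the fall to the blend's plateau. If your answer changes, leave the question open. This behavior is known from meniscus, so check whether heart matrix dips at all.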